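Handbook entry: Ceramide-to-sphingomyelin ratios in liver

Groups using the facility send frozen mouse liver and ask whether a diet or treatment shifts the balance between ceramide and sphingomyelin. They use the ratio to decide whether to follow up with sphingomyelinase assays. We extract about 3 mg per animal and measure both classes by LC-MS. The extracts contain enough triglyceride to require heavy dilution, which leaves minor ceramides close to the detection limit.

Remove the fat with hexane against methanol containing 2% water. The familiar 95% methanol wash retains sphingomyelin but loses much of the ceramide, lowering the uncorrected ratio before any biology is involved.

1. Add deuterated ceramide and a sphingomyelin standard before extraction. Each class needs its own, because a sphingomyelin standard stays in methanol and cannot reveal ceramide loss.
2. Make one accurately measured batch of methanol with 2% water by volume. This step matters most. Relative to anhydrous methanol, expect ceramide signal to drop by about a quarter at 2% and by more than half at 5%. Small differences between bottles can therefore resemble treatment effects in raw ratios. Omitting water leaves noticeable fat behind.
3. Add 1 mL of this solvent and 2 mL of hexane to the dried extract. Keep the volumes fixed, since their ratio also affects recovery.
4. Vortex three times for 30 seconds and centrifuge for five minutes to equilibrate and separate the layers. Save the upper hexane for recovery checks.
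5. Dry the lower layer under nitrogen at 30°C. Reconstitute with less dilution than crude extract needs, which can more than repay the ceramide loss.
6. Before committing study samples, take pooled liver extract through these steps in triplicate at 0%, 2% and 5% water. The guidance above has a narrow basis in pancreas, and fatty liver may differ. Calculate f = M/(M + H) for each class, where M and H are the methanol and hexane amounts corrected for dilution and response. Confirm that standards follow the native lipids, and choose the least water that removes enough triglyceride.
7. Quantify each class against its own standard, then divide ceramide by sphingomyelin. Flag undetected species, because standards cannot restore sensitivity. Restricting the ratio to short ceramides is no remedy, as losses show no evident chain-length trend.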